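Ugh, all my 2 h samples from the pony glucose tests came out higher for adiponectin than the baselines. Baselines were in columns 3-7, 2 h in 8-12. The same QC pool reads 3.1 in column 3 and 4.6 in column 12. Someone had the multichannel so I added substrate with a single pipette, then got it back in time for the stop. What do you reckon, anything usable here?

I wouldn't use the baseline versus 2 h comparison. Your QC rose by about 48% across the plate, and time point is completely tied to position, so drift could explain the whole rise. Check which form your kit measures, though. Total adiponectin shouldn't move much within two hours, but the high molecular weight (HMW) form can rise after in-feed glucose, so with an HMW kit there may be a real change under the drift.

Substrate timing is my first suspect, since adding it slowly and stopping quickly gives the first wells longer to develop, but check the direction. In a competitive ELISA, extra colour reads as less adiponectin, so working from left to right gives exactly your pattern. In a sandwich ELISA, it only fits if you started at column 12.

If it was a sandwich and you went left to right, the substrate would have pushed the other way. I'd then look at whether samples were loaded slowly from the right, whether wells dried or washed unevenly, or whether column 12 ran warm at the edge. Plot raw absorbances in pipetting order, separately for each time point. A steady slope suggests timing, while a jump in the outer wells suggests an edge effect, which calls for room-temperature reagents, a good seal and an even incubation temperature.

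For a rough look, you could interpolate between the two QC values, about 4.5% per column, and see whether the rise disappears. Two points can't show the shape of the drift, though, and the standards were affected too, so I wouldn't report corrected values. Ranking ponies within a column is about all I'd trust, and it will help you choose dilutions.

Rerun from spare aliquots, with each pony's two samples side by side in duplicate, alternating which comes first. Put the QC at the left, middle and right, and add substrate and stop with the multichannel in the same order and at the same pace. You want those QCs within about 10 to 15%. If they agree and an HMW rise persists, it's probably real, so use only the baselines as resting values. If you're ever stuck with a single pipette again, use it for both steps at matching timed intervals.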